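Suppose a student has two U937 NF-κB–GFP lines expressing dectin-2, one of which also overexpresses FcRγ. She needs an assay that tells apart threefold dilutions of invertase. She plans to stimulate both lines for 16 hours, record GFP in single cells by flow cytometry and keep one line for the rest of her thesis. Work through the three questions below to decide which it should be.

**1. Why can she not simply keep the line with the brighter plateau and lower EC50?**

Both criteria favor the less informative line. Extra FcRγ makes these cells brighter and about 50 times more sensitive to invertase, but it also raises their baseline and adds noise. Cells given different doses then overlap more in fluorescence, which a curve through the averages conceals. Channel capacity, the most information GFP can carry about dose, falls by nearly half.

**2. How should she compare the lines?**

She should estimate the capacity of each. First she collects about 100,000 cells per line, spread over nine or ten doses that include zero and cover the response range. She divides fluorescence into bins and tabulates the fraction of cells in each bin at each dose. Multiplying these fractions by a probability assigned to each dose gives the joint distribution, from which she calculates mutual information:

I = H(dose) + H(GFP) − H(dose, GFP), with H = −Σp log₂p.

Next she adjusts the dose probabilities until I is as large as possible. That maximum is the capacity in bits. Because finite samples inflate it, she repeats the calculation on resamples of several sizes N, regresses capacity on 1/N and reports the intercept. Finally, she shuffles the dose labels and reruns the analysis, which should return nearly zero.

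**3. What should she expect, and which line should she keep?**

One bit corresponds to two reliably distinguishable input levels, so a line with more bits separates doses better. She should expect the FcRγ line to deliver little more than half the bits of the other, despite its impressive signal. Her thesis depends on separating dilutions, so she should keep the line with the higher corrected capacity, which in this system is the one without extra FcRγ.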